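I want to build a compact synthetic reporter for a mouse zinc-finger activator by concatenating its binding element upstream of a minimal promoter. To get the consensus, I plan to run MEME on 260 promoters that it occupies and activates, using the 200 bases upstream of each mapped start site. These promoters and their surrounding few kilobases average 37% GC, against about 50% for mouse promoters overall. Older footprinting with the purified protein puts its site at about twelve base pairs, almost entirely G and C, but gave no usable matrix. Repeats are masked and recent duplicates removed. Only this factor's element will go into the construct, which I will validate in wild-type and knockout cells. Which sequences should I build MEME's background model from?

Your promoters are 37% GC, and the element you want is almost entirely G and C. MEME favours patterns that occur more often than its background predicts, so the background should describe the sequence in which those sites are embedded.

Suppose you used mouse promoters in general, at 50% GC. Ordinary AT-rich stretches in your set would then look enriched and could crowd the results. Meanwhile, each G or C would be assigned a probability of 0.25 instead of 0.185. Across twelve positions, that makes a particular all-GC site look nearly forty times more likely by chance. You would be handicapping the very element you want.

Could a background built from your own promoters absorb the signal? One twelve-base site in each 200-base window is only six percent of the sequence, so it shifts the composition by a few points at most. The surrounding kilobases are also 37% GC, which tells us the composition is regional. A high-order model might learn pieces of the motif, but a low-order one has little capacity to do so.

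Could matching the background discard useful AT-rich features? They might matter in the native promoters, but your construct will carry only this factor's element, so recovering them is not the aim. Repeats and duplicates could create false consensus sequences, but you have already dealt with those. An unrelated GC box could also appear, although the footprint gives you a rough expectation, and the knockout comparison will test dependence on your factor.

Build the background from the same 260 masked promoter windows, using a first-order model to account for dinucleotide biases such as CpG depletion. I am confident that this is the right background, and reasonably hopeful that it will reveal the site. Before ordering the concatemer, check that the chosen motif resembles the roughly twelve-base GC-rich footprint, then let your planned comparison of wild-type and knockout cells decide whether the reporter is specific.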